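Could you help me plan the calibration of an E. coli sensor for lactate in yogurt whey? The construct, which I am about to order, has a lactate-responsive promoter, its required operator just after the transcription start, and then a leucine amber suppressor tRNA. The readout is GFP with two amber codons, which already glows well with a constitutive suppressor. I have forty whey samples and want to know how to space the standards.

Change the construct first, or your calibration curve may be flat. The operator will be transcribed onto the tRNA's 5′ end, which can abolish suppression, and you cannot count on RNase P to remove it. Insert a hammerhead ribozyme after the operator, cleaving immediately before the tRNA's first nucleotide. Leave no spacer, and make its 5′ arm complementary to the tRNA's first several bases. A native leader is an untested substitute. Confirm induction against the ribozyme-free version, then run a broad lactate dilution series and concentrate your standards where fluorescence rises.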